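To watch proteins enter the nucleus, biologists open a cell's outer membrane and supply the protein from outside. Some sticks to the remains of the cytoplasm, making the nucleus look dim by comparison. A trace of detergent in the mixture curbs this.

Researchers loading RNA into tiny vesicles meet a similar nuisance. The beads holding the vesicles collect RNA too, exaggerating the cargo, and extra washing achieves less than adding a decoy RNA beforehand. In both cases, the scenery binds the molecule being counted.

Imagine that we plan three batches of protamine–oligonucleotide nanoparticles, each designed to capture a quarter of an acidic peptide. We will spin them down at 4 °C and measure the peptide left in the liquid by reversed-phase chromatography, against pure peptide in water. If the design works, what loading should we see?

We may well be comparing unequal journeys across a binding surface. The instrument's interior probably catches peptide as the beads catch RNA, and only the samples bring leftover protamine, which happens to reduce the loss. If the standards alone lost a tenth, a true 25% loading would appear as about 17%.

Acidic peptide retained this way can emerge in the following run, and more solvent may not prevent it. Protamine helps, though it may pair with the peptide rather than coat surfaces. Because it could also change loading, add it only after removing the particles. Start with 75 µg/mL in addition to whatever each sample or standard contains, and check that a protamine-only blank after the strongest standard is essentially peptide-free.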